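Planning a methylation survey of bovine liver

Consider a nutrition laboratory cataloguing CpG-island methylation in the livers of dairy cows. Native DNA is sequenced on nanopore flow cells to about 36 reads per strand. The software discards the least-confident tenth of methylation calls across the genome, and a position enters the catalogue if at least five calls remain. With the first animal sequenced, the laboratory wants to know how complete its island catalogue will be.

Mean coverage suggests that filtering will cost under 1% of sites, but budget for roughly a tenth of island positions. Failures concentrate at particular sites, so extra depth may rescue few. These sites appear to be mostly unmethylated, so the survivors may overstate methylation.

Keep one genome-wide threshold and record total calls N and passing calls V per site. Separately for islands, promoters and GC-content bins, divide the number of sites with N ≥ 5 and V < 5 by all sites in that context. Report N < 5 separately. The one-tenth allowance rests on thin human evidence, so replace it with the first cow's count.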